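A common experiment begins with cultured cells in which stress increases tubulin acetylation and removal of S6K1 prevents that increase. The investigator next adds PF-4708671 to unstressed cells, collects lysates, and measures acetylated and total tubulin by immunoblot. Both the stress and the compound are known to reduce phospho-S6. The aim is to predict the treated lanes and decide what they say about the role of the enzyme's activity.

Start by writing down the state in which each treatment leaves S6K1, covering abundance, activity, phosphorylation and location. The prediction follows from these states.

Let N be the amount of kinase, p the fraction phosphorylated at Thr389, and u the fraction not blocked by drug. As a rough sketch, its output toward S6 follows N × p × u. Depletion reduces N, stress that suppresses mTORC1 reduces p, and PF-4708671 reduces u. Three different states thus give the same faint phospho-S6 band.

Now suppose that acetylation is supported by dephosphorylated kinase in the cytoplasm. With c as the cytoplasmic share of that form, the supporting pool is

D = N × (1 − p) × c.

Stress lowers p and enlarges D. Depletion shrinks D. If the drug changed only u, D would hold steady, which is the intuitive prediction. But the drug also raises p, and the phosphorylated form is reported to favor the nucleus. Hence D shrinks, and acetylation should fall without any stress.

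To test this, titrate the compound for about three hours and follow about 10 µM over time, with paired vehicles and an independent stress arm. Measure phosphorylated and total S6K1, phosphorylated and total S6, and both tubulin signals in each sample. Compute

F = (acetylated/total tubulin in treated cells) ÷ (acetylated/total tubulin in controls).

With inhibition confirmed by phospho-S6, expect higher p and F < 1 under drug, and lower p and F > 1 under stress. Benchmark against depletion and add-back, bearing S6K2 compensation in mind.

The sketch gives direction only, and its premise is unproven. A catalytic requirement or an unrelated target could also yield F < 1. Distinguishing them requires dosing S6K1-null cells, measuring the kinase in each compartment, and rescuing with kinase-dead, non-phosphorylatable and phosphomimetic forms. For any other inhibitor, measure p before predicting.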